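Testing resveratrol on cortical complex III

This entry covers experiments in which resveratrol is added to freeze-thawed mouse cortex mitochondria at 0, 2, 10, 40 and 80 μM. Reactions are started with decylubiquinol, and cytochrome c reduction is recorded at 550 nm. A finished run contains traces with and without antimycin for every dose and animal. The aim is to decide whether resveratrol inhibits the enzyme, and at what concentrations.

1. Record the initial total rate T, the antimycin rate B and S = T − B. Keep all three, because resveratrol is redox-active and can make the background differ between working and blocked cuvettes, which defeats even a dose-matched blank.
2. Calculate changes from each animal's vehicle, with confidence intervals across animals. The identity ΔS = ΔT − ΔB locates the source of any loss.
3. Graph T, B and S together in absolute units. This step matters most, since S alone looks the same whether T fell or B rose.
4. Treat lower T with stable B as support for inhibition, and higher B with steady T as suspected interference. Both can occur together, and an imprecise ΔT cannot show steadiness.
5. When B increases, test resveratrol without mitochondria against each substrate and their mixture. This detects direct reactions, although it misses bypasses requiring mitochondrial material.
6. Check oxygen consumption before concluding anything about catalysis, because side reactions can also conceal inhibition.
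7. State which rate moved at each dose, as the threshold for interference is poorly established. Where B is stable and enzyme-free controls show no effect, plain subtraction suffices.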